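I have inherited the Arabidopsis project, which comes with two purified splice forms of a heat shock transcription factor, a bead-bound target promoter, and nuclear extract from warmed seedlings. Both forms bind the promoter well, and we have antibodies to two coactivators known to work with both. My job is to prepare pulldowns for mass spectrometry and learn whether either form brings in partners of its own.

My instinct is to pack the beads to get plenty of material. But more factor can bring down less coactivator, even before the DNA is full and after I remove what has not bound. Equal loading will not rescue me, because the forms could have optima several-fold apart. An overloaded form would seem to lack partners that it actually recruits well. The evidence for this is narrow, and I do not know whether plant factors do it, so I will look before booking the instrument.

With my final DNA, extract, volume, timing and washes, I will run complete pulldowns at zero and at twofold steps spanning 0.06 to 4 µg. One known coactivator will be my benchmark. Each form gets the least protein giving close to its best background-subtracted benchmark signal, provided the other coactivator also recovers well. A maximum at either edge means extending the series. I also need blots for a common epitope and a factor-independent loading control.

Then I will run three independent pulldowns, recording absolute recovery and (partner signal − no-factor signal) / retained factor. Apparent selective partners need checking at nearby doses and by chromatin immunoprecipitation in seedlings.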